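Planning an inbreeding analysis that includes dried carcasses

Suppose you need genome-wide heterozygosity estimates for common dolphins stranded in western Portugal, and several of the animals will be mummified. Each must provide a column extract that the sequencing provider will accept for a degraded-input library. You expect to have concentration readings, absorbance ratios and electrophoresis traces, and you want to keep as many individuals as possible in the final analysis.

Freeze plenty of muscle at −20 °C from each mummified animal, and let the traces decide which extracts go forward. An animal whose DNA is rejected as too short contributes no heterozygosity estimate. Skin looks attractive for its greater yield and purity, but frozen muscle is less fragmented and meets the integrity requirement for these libraries more often. Differences in processing may account for some of this.

Not all labs get the same result, so confirm it on a few carcasses before ordering libraries. Store portions of each tissue both frozen and in 96% ethanol, digest them for the same time, and assess them with a gel and a long cetacean-specific PCR.

Muscle extracts can run from barely detectable to about 100 ng/µL, and that figure does not predict length. For low yield, try more starting tissue, and for short fragments, try deeper muscle. Below about 20 ng/µL, absorbance ratios are too unreliable to justify rejecting a sample. Build the dataset from frozen muscle unless your check favours another combination.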